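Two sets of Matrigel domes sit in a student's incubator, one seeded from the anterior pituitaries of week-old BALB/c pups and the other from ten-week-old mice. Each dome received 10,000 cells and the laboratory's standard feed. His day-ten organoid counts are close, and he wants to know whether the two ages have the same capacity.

Each count equals capable cells multiplied by the fraction that the medium lets grow. Factor-rich adult medium lowers that fraction for pups, so unequal capacities can produce similar counts. Separating the terms requires changing the medium.

Split fresh preparations from both ages between standard feed and supplemented base with only RSPO1, EGF, p38 inhibitor and cholera toxin. Compare ages chiefly in the latter, where pup yield should rise greatly while adult yield stays level. Evidence is limited, so confirm both expectations against the standard-feed domes.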